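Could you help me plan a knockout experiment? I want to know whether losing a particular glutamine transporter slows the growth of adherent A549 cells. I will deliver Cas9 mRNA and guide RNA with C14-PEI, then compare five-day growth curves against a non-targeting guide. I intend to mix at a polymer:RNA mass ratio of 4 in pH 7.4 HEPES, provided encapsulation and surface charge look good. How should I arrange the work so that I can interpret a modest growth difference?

Growth curves after editing combine the effect of losing the gene with the effect of delivery on the cells. Your planned mixture makes that second contribution a problem. At ratio 4 and pH 7.4, C14-PEI forms micron-sized aggregates and lowers viability in adherent lung cancer lines. It still encapsulates nearly all the RNA and has a zeta potential near +40 mV, so both your checks would pass. You would be looking for a small growth effect in cultures that were already injured.

1. Move to ratio 8, which is the most important change. For each 500 ng of RNA, use 4 µg of polymer in 100 µL of 10 mM HEPES, pH 7.4, and allow 1 hour at room temperature. With mRNA, this gives particles of about 300 nm and viability above 80%.
2. Size your own Cas9 and guide preparations after complexation and again in culture medium.
3. Measure viability at the intended RNA dose, including medium-only, untreated and polymer-only wells. If the particles aggregate or the cells suffer, adjust mixing conditions or dose and retest.
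4. Measure editing directly. Compared with ratio 4, a reporter will be roughly eightfold dimmer or more, but nearly all cells still express it, and editing drops by only up to about a fifth.
5. Deliver targeting and non-targeting guides with the same ratio and total RNA. Reseed equal numbers of viable cells and compare growth across independent transfections.

Simply diluting the ratio 4 mixture is not a dependable substitute. Aggregates may settle and increase the delivered dose, or they may damage membranes after uptake, so diluted aggregates need not behave like dispersed particles. Mixing ratio 4 at pH 5.4 does restore small size and viability, but nearly halves editing, which would weaken your growth comparison. Start the curves from cells edited at ratio 8.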